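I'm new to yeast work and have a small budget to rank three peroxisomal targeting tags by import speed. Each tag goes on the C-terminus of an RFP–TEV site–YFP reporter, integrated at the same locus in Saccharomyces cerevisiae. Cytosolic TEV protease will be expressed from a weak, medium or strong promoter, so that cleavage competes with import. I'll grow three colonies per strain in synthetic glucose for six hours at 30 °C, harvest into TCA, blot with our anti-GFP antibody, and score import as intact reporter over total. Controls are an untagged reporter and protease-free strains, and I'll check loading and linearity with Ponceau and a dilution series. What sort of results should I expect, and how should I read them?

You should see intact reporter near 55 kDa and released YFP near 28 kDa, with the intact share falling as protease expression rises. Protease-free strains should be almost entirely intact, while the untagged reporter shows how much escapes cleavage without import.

Reading the upper band as imported protein assumes that cutting stops at the peroxisomal membrane. Is there any way for the protease to get across? Peroxisomes take up folded proteins, sometimes with untagged partners attached, and TEV has to bind your reporter to cut it. It could therefore ride in and keep working. That is only a possibility, but none of your controls would expose it, and TCA cannot undo cleavage that happened in the living cell. The blot could undercount import and make quite different tags look alike.

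Your construct offers a safer readout. RFP released before import stays in the cytosol, while RFP released afterwards stays in the peroxisome. Image the same strains live with fixed, unsaturated confocal settings, locate peroxisomes by YFP, and divide background-subtracted peroxisomal RFP brightness by cytosolic brightness. Rank the tags at one promoter that leaves signal in both places, with higher meaning faster. Check that RFP is punctate without protease and diffuse without a tag, and keep the blot only to confirm cleavage.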